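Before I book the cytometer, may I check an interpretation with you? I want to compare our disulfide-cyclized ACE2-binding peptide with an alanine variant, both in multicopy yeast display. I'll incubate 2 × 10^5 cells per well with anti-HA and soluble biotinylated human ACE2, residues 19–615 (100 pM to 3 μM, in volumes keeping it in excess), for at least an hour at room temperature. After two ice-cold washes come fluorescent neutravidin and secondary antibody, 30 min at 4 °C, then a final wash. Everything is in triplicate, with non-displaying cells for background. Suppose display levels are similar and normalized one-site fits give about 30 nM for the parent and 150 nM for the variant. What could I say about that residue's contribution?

My first thought is whether one ACE2 molecule could bridge neighbouring peptides and tighten the apparent affinity. Full-length ACE2 dimerizes mainly through its collectrin-like neck, which lies beyond residue 615, so your construct should be essentially monomeric. Tetravalent neutravidin arrives only after free ACE2 has been removed, so it can retain bound protein but cannot shift the earlier equilibrium.

Next I compare amounts and times. At roughly 50,000 peptides per cell, you have about 17 fmol of sites, or 0.2 nM in 100 μL, far below either midpoint. The top concentration is twenty times the weaker one, giving about 95% saturation. Assuming a rough association rate of 10^5 per molar per second, the complexes have half-lives of about four minutes and one minute, so an hour allows equilibration.

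Those lifetimes do make me wonder about the washes. Cold will slow dissociation, but the variant may still lose more signal. However, first-order loss removes about the same fraction at every ACE2 concentration, lowering the plateau while leaving the normalized midpoint in place. It would matter if the signal approached background, so I would look at the raw plateaus, but clear saturating curves would reassure me.

I would say that the alanine substitution weakens apparent affinity about fivefold, corresponding to RT ln 5, or roughly 1 kcal/mol at room temperature. The residue makes a moderate contribution and is not essential for binding. That contribution could come from contacting ACE2 directly or from stabilizing the ring's binding conformation.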